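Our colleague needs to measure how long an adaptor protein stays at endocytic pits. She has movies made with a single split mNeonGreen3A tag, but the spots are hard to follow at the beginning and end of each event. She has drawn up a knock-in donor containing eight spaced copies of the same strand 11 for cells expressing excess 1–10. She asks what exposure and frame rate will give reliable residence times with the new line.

Fix the donor before choosing camera settings. Native mNeonGreen3A repeats add little brightness, so faint frames would still be missed and residence times underestimated. Self-association is the suspected, unproven cause. She should remove the closing aspartate and both methionines from every copy, then try one or two added terminal aspartates, with and without tyrosine at position 12. Because individual tags can conceal the problem, she should compare eight-copy fusions against her original design, normalized to a cotranscribed reference. She can then knock in the brightest array that does not aggregate and set exposure from its measured signal.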